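When injected B16F10 melanoma cells give poor tumours despite excellent viability, you might blame the injection. But cells that were allowed to crowd their dish turn black and form tumours less well however skilfully you deliver them, probably because they have become more mature and slower growing.

Or take Acinetobacter, a bacterium that coats glass with biofilm. Dilute a still culture and a shaken one to the same density, and the still culture builds much more, probably because chemical signals have prepared it to stick. In both cases, counting out equal cells leaves their pasts unequal.

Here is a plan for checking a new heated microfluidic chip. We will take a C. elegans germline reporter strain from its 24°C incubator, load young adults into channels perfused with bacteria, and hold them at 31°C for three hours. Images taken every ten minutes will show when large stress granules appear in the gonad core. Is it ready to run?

We are judging an instrument by a living response, while controlling conditions only from loading onward. Earlier conditions leave their mark on physiology, so the incubator belongs on our list with the crowded dish and the shaker. If the cores stay empty, we may redesign a perfectly good chip.

On plates given this heat shock, worms raised at 24°C almost never make large core granules, whereas most raised at 20°C do. Acclimation might explain it. Oocyte granules and heat-shock reporters still respond, so they offer no reassurance. We should suspect the same in a chip, and raise our worms at 20°C from hatching, switching to endogenously tagged TIAR-1 if the transgene silences. Heat some siblings on sealed, seeded plates in a 31°C bath, and judge the chip only once about 85% or more of those show large core granules.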